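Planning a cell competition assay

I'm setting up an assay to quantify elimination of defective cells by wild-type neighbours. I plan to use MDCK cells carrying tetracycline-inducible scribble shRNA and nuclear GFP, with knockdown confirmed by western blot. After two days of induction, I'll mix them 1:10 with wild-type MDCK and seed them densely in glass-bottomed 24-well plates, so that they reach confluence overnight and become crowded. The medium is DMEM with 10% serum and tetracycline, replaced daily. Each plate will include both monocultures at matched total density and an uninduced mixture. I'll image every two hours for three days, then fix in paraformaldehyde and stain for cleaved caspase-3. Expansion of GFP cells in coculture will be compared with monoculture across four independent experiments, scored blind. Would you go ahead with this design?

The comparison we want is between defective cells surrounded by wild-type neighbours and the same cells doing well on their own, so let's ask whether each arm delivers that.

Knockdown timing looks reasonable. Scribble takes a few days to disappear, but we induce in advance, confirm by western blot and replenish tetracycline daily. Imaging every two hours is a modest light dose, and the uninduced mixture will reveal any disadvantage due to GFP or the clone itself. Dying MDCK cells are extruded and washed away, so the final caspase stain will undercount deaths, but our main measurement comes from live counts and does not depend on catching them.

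That leaves density, and whether crowding helps or hinders depends on how the losers die. In differentiating mouse embryonic stem cells, crowding can protect defective cells, possibly by exhausting the proline needed for their elimination. Results in that system are mixed, so anyone using it should check the effect of density in their own cultures.

What settles the matter here is that our losers are scribble-depleted MDCK cells. They are unusually sensitive to compaction, and wild-type neighbours eliminate them mechanically, by packing them more tightly than they can tolerate. A confluent sheet with ten wild-type cells for each knockdown cell favours exactly that. Crowding may also cost the knockdown monoculture some cells, but matching the starting density lets us measure the additional loss caused by wild-type neighbours, which keep packing as they grow. That is the quantity we want, and the movies will show how each culture fares.

I would go ahead as planned, with dense seeding at 1:10, three days of imaging and four independent experiments scored blind.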